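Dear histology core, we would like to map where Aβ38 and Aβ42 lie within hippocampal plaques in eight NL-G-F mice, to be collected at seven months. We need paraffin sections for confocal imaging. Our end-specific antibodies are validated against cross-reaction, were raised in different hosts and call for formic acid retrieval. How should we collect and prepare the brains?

Thanks for the details. Cross-reaction is the first concern with such similar peptides, but your validation covers it. What matters more is that you want a molecule's position, and will see it only after an aggressive unmasking step. Anything poorly anchored may shift or wash out at that stage, leaving a map partly of the processing.

That is probably part of what happens in this line. After routine paraformaldehyde and formic acid, Aβ38 appears as a haze around an Aβ42 core, and you could easily report that haze as its true spread. Bouin's fluid gives solid plaques, with Aβ38 still around the core but without the haze.

Please perfuse with PBS and immerse the brains immediately in about twenty volumes of Bouin's for one day at room temperature. The mixture is saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Never let picric acid dry, as it becomes explosive. For three mice, put one hemisphere in paraformaldehyde instead. We will cut at 6 µm, apply 98% formic acid for four minutes, and compare the double-labelled pairs at identical settings.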